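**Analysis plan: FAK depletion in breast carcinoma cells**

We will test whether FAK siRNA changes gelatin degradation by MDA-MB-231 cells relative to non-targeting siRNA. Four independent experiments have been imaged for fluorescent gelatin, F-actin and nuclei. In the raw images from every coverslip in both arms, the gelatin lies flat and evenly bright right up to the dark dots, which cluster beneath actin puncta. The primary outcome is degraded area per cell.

The natural first choice is to threshold the gelatin channel and divide dark area by cell number, and we will do exactly that.

This approach becomes misleading when a treatment changes adhesion or pulling force enough for cells to peel the coating away, because exposed glass is then counted as proteolysis. FAK depletion could plausibly have that effect. However, peeling leaves sharp gaps next to bright bunches or wrinkles, and the coating here is flat in both arms, including the depleted one. No exclusion masks or additional control experiments are needed.

An analyst unaware of the treatments will apply the same background correction throughout and select one cutoff that separates intact gelatin from clear digestion. For each coverslip, the area below that cutoff will be summed and divided by the nuclei in the same fields. The secondary outcome will be the percentage of cells with actin puncta overlying dark spots. We will average coverslips within each experiment and report the paired difference between arms across the four experiments, with its 95% confidence interval.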